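Anyone mapping transcription starts would naturally assume that, with the polymerase stalled by a missing nucleotide, a longer RNA began farther upstream. However, some polymerases slip past the stall and stop at the next one. Their RNA can have precisely the upstream length, suggesting a start that was never used.

The general point is that a chain's size doesn't fix its ends. A deficit at one can be repaid at the other.

Exercise.

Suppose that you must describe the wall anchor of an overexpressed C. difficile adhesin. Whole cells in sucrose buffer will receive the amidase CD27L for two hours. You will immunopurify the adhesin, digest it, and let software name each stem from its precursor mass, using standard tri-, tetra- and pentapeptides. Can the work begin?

Solution. The software infers a chain's ends from its total size, so offsetting changes will escape it. The enzyme's cut corresponds to the RNA's start, and the stem's last residue to the stall. Positions 2–4 weigh the same as positions 1–3, because positions 1 and 4 are both alanine. Trimmed tetrapeptides would be called tripeptides, falsely confirming an amidase cut.

Amend the method first. For reasons still unknown, CD27L treatment of whole cells can give anchors that begin at D-Glu. A stem with one Ala, one Glu and one diaminopimelate therefore most likely ends in alanine. Search for additions of 372.164, 301.127 and 358.149 Da, plus the 673.292 Da dimer. Then read the ends by MS/MS. For the 372.164 Da form, y ions shifted by 243.122 Da after Glu loss support trimming, and an 89.048 Da loss places alanine last. Count only ions that the adhesin's own residues cannot explain.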